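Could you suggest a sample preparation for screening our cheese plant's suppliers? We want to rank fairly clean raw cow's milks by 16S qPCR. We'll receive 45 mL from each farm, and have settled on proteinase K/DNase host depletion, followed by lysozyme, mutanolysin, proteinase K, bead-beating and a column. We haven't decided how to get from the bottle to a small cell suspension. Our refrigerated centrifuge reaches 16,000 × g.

People usually worry about missing tough Gram-positive cells, but your combination of enzymes and beads already addresses that.

The undecided step involves gathering something scarce from a liquid full of something else that also sediments. It is tempting to concentrate first and clean up in a small volume. Yet once the unwanted material has been pressed together with the target, a quick cleanup may achieve less than keeping it dispersed would have done.

In milk, casein forms a clot with the bacteria. EDTA disperses casein by binding calcium, so a splash on the pellet looks adequate on paper. In practice, with your kind of host depletion, that brief treatment gives Ct values about 1.6–2 cycles higher than adding EDTA to the milk. Residual casein probably gets in the way of proteinase K, although it isn't known whether recovery, amplification or both suffer. With three- to fourfold less signal, your cleanest suppliers could sit too near the blanks to rank.

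So add EDTA before any centrifugation. Mix each 45 mL sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM. Spin at 13,000 × g for 20 minutes at 4 °C, and check that the pellet is not clotted. Remove the fat and all but 1 mL of supernatant, resuspend, and spin at 16,000 × g for one minute. Take that pellet into host depletion in 100 µL, and use the same order for every supplier.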